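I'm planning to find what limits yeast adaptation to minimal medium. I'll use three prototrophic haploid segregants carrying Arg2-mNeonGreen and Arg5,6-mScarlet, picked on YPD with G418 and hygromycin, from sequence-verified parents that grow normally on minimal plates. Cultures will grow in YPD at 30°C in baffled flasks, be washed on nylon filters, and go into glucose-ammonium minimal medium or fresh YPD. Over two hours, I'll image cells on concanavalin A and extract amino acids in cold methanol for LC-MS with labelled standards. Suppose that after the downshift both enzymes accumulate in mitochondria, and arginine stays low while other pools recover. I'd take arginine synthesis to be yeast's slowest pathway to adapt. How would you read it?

Low arginine despite accumulating enzymes could mean that the pathway is slow to catch up, or that the enzymes are present but working poorly. Losses during washing or extraction seem a weak explanation, since other pools recover, the YPD arm shares the handling, and labelled standards cover analytical losses. Failed import also looks unlikely given the mitochondrial signal, although location says nothing about activity.

That brings me to the tags. Arg2 depends on physical association with the acetylglutamate kinase made from Arg5,6 for its activity and stability. As I read the cross, each parent carries one tagged gene alongside an untagged partner. Each tag might be tolerated alone while the pair restricts flux. The Arg5,6 precursor is cleaved, and a C-terminal tag should end up on the reductase, which makes a direct clash less likely. Still, modest effects on processing or folding could compound a weakened Arg2.

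Nothing described would catch this. Normal growth on minimal plates was shown for the parents, whereas the double-tagged segregants were picked and grown on YPD, which supplies arginine. Even being prototrophic would not establish a normal synthesis rate. All three share both tags, so they would agree, and arginine shortage would itself induce the enzymes. A partial defect could thus produce exactly the bright mitochondria and depleted pool you describe.

I would read the result as slow arginine recovery in these tagged strains, with a real risk that the tags cause it. My one addition would be an untagged prototrophic segregant from the same cross, taken through the same downshift and LC-MS. If arginine lags there too, I would be fairly confident that it is the slowest measured pool to recover in this background. I cannot say a tag defect is probable, but it is too plausible to leave untested.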